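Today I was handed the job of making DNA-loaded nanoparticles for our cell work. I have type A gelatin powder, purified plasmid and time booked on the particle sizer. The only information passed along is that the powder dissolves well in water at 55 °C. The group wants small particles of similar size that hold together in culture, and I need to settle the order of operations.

The tempting shortcut is to add plasmid as soon as the powder dissolves, but that would give me a broad mixture with roughly twice the diameter. So I will dissolve at 55 °C, wait until both liquids are at 37 °C, and only then vortex the DNA into the gelatin. Even room temperature is preferable to mixing hot. Further heating belongs after assembly, when four passes through 55 °C for 30 minutes and 0 °C for 5 minutes should make the particles sturdier with no crosslinking reagent.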